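Calipers are meant to tell a cancer researcher which mice have tumours ready for treatment. In the cheek, however, they span normal muscle too, so nearly tumour-free animals get enrolled, however often the reading is repeated. Selecting on a total can mean selecting on its irrelevant part. I thought of this while reading your proposal.

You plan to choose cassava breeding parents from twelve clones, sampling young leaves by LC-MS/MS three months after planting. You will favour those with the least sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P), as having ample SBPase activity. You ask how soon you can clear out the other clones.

You too would be selecting on a sum, which overstates the part that matters. Photosynthetic SBP is your tumour. Your muscle is the half or so of cassava's SBP signal that doesn't label in ¹³CO₂, probably an idle pool or a chemical mimic, which standards cannot detect. Nobody knows whether that share varies among clones, so you could discard a good parent as restricted.

Please keep all twelve until you have measured their labelling fractions. Schedule a sixty-minute ¹³CO₂ time course for each, at growth light and temperature. Multiply SBP and S7P by their respective labelled fractions at the plateau, and rank the clones again before giving up any plants.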